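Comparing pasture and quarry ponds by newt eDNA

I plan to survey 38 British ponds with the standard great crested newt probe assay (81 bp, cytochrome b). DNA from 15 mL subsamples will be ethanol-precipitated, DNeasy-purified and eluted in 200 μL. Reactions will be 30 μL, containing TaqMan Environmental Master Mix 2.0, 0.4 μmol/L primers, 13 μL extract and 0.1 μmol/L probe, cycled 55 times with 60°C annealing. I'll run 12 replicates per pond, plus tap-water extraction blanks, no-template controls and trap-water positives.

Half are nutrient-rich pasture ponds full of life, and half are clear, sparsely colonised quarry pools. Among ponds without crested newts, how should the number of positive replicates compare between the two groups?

Your pasture extracts will carry much more bacterial, algal and animal DNA, and with 13 μL per reaction and 55 cycles, it is fair to ask whether that could produce false positives. Some mispriming may happen, but a TaqMan signal requires the probe to bind and be cleaved within the product. An unrelated template would need workable matches to both primers and the probe, in the right arrangement, and extra background DNA makes that scarcely more likely. The assay also discriminates against smooth and palmate newts, the relatives you will commonly meet. Introduced Italian crested newts would be a more credible source of cross-reaction, but they are very localised in Britain.

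The pasture extracts may also contain more inhibitors, and extract makes up about 43% of your reaction. Environmental Master Mix is designed to tolerate these, and any remaining inhibition would suppress signal, so it cannot separate two groups that both lack the target. It does matter when deciding whether a pond of unknown status is really empty, for which a spiked internal control is useful.

Real crested newt DNA could arrive by carryover, particularly from your trap-water positives. To create a habitat difference, though, it would have to reach one group preferentially, which is unlikely with clean sampling kit and extraction batches containing both pond types. Your blanks and no-template controls should reveal any substantial laboratory contamination.

Among ponds without crested newts, you should therefore expect the same result in both groups: 0 of 12 positive replicates in all or nearly all ponds, with no systematic excess in the pasture ones. An isolated late positive would point to trace contamination or a visiting newt more than to the abundance of other pond life.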